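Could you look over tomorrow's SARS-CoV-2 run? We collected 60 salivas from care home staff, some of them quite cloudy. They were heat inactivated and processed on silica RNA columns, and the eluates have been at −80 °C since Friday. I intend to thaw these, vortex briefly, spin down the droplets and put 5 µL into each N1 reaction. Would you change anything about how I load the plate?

Saliva particulates can delay amplification only if they reach the reaction. That risk arises with unextracted saliva, where mixing can cause false negatives even with normal RNase P, so those tubes settle for five minutes before the upper liquid is sampled. Reports of that benefit vary, and anyone testing crude saliva should compare mixed and settled spiked samples. Your columns have already removed the debris, however cloudy the specimens were. Thaw the eluates on ice, vortex briefly, spin and load as planned, with your usual extraction, positive and no-template controls.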